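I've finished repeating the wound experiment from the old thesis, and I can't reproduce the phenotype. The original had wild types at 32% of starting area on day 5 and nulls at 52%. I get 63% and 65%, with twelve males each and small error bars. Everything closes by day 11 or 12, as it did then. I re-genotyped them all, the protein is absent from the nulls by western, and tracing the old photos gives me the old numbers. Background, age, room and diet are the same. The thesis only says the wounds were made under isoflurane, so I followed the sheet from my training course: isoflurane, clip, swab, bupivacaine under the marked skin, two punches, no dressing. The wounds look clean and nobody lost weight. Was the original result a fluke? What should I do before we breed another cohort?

I wouldn't call it a fluke yet. My first suspect is the bupivacaine, which the thesis never mentions. Your wild types have shifted much further than your nulls, suggesting that something has removed the fast early closure that distinguished them. Bupivacaine at the wound site can slow that phase for days without changing the final closure day, possibly by dampening inflammation. That can erase a real difference even when both genotypes receive it. This may not hold in every lab, so test it in yours.

Check whether the vial contained adrenaline, which reduces local blood flow. Punching through an injection bleb can also change the starting wound, so compare absolute day 0 areas with the old photographs. Then ask the author, or check the animal records, about analgesia, punch size, position, scab removal and the sex of the mice.

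Before breeding, run wild types alone, about six per group, randomised to local bupivacaine, local saline or no infiltration. Agree this with your vet and give all groups the same systemic analgesia, such as buprenorphine, remembering that it too may affect healing. Photograph on days 0, 3, 5 and 7, and trace blind. If only the bupivacaine group is slow, it's the drug, whereas slowing in both injected groups implicates the bleb.

If wild types return to about 32%, repeat the genotype comparison in littermates with and without bupivacaine, testing whether the drug shrinks the gap over days 0 to 5. Until then, your overlapping curves can't show that the gene is dispensable. If all stay near 63% despite matching the original technique, treat the phenotype as too fragile to build on.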